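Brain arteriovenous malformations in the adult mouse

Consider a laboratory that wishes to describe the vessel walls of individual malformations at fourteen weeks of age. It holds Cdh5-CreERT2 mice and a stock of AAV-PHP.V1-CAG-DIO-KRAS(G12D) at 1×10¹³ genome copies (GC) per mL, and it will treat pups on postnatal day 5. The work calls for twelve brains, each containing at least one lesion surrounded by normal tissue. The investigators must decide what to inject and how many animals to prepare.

The desired number of lesions determines the dose, and for this purpose it is only about 3×10⁷ GC per pup. Conventional gene delivery is a misleading starting point because it seeks widespread transduction, whereas a malformation grows from a rare initiating event. Even 1×10⁹ GC produces nearly 60 lesions and reduces survival. Doses in the tens of billions can kill before weaning.

1. Estimate the mean count as λ ≈ dose/(1.6×10⁷ GC). A dose of 3×10⁷ GC gives about two. The relationship rests on limited evidence and serves only as a first guess.

2. Calibrate each lot at 1×10⁷, 3×10⁷ and 1×10⁸ GC, since facilities differ in their titres. Record lesion number, spacing and survival to fourteen weeks.

3. Dilute the stock 1:100 and then 1:10 in PBS containing 0.001% Pluronic F-68. Combine three parts of the result with seven parts diluent to obtain 3×10⁹ GC/mL.

4. Anaesthetise the P5 pups and inject 10 µL retro-orbitally. In the same session, give 100 µg tamoxifen in corn oil subcutaneously. Cre-positive controls receive empty vector and tamoxifen.

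5. Calculate enrolment as required brains/(survival fraction × fraction with suitable lesions). Under a Poisson distribution with λ = 1.9, about 85% of brains contain a lesion. With survival assumed to be 80%, twelve brains require 18 Cre-positive pups. Add a margin and revise both fractions after calibration.

6. Examine the whole brain, as lesions occur unpredictably and may measure only 300–500 µm. In a subset, demonstrate feeding arteries and draining veins by latex infusion and clearing. Check the spinal cord and spleen for bleeding.

Dozens of lesions, or deaths around weaning, call for at least a tenfold dose reduction. Any change of injection age, capsid, promoter or mouse background requires fresh calibration. Viral KRAS overexpression may also fail to reproduce some features of the human disease.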